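A microRNA counting panel is meant to tell you which small RNAs a cell contains, and in what proportions. Yet the first human nCounter panel can overlook miR-124 in induced neurons, where it outnumbers everything else. Nobody knows why. Every other share swells, and it takes quantitative PCR to expose the omission.

Genome assembly is meant to give an inventory too. In bacteria with extreme GC content, starting from short reads can leave out whole gene clusters, possibly through library bias or collapsed repeats. Assembling long reads independently can bring them back. Both inventories look finished, although the method has consistently passed over certain sequences.

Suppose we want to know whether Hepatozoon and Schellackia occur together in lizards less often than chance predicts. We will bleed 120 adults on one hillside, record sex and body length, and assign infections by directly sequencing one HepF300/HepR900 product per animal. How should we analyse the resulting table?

First ask how a lizard gets into the cell marked "both". Our PCR is the inventory, and it must display two parasites at once. If it passes over one, as the panel does miR-124, double infections are filed as single ones, and we discover an antagonism that we manufactured. Here, though, the loss depends on a competitor being present, so a Hepatozoon-only positive control would pass.

These primers, designed for Hepatozoon, are known to prefer eimeriorinids such as Schellackia in mixtures. A clean Schellackia trace therefore leaves Hepatozoon status unknown. Screen all the animals by melt-curve qPCR, verifying second peaks by sequencing. That assay may lean towards Hepatozoon, so test known mixtures and accept verified positives from either method before you analyse the table.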